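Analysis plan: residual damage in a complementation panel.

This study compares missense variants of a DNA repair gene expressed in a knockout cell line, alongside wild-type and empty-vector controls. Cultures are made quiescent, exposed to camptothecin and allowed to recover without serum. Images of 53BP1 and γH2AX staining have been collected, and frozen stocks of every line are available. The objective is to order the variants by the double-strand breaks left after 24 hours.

Foci arise from a cell's response to breaks, so their number depends on both the damage and how well that genotype marks it. Because 53BP1 and γH2AX share a pathway, they can vanish together from unrepaired DNA in one variant and persist in another, reversing the order. The primary endpoint will therefore be physical breakage.

Coverage. We will run neutral comets on every line. Variants whose foci clear have the highest priority, because a missed defect would lie there.

Sampling. A pilot starting at 25 µM camptothecin for one hour will identify a dose giving clear, unsaturated tails. We will sample untreated cells, washout and 24 hours, with matched vehicles, in at least three independent experiments. Foci will be scored again at this dose and these times, with earlier points for kinetics.

Measurement. Embedded, lysed cells will be electrophoresed for one hour at 0.5 V/cm in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3. Apoptotic-looking comets will be recorded separately.

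Ranking. Within each experiment, E(t) is the treated minus vehicle mean tail moment. E(24) sets the rank, and E(24)/E(0) gives the fraction remaining. Indistinguishable lines stay tied. Each variant will be compared with empty vector, since an inactive enzyme may hinder backup repair, and expression levels will be reported.

Disagreements. Recovered cells will be fused with mitotic cells at about five to one in 50% polyethylene glycol, incubated with demecolcine for one hour at 37 °C, spread and Giemsa-stained. We will count fragments above untreated levels. Where tails and fragments outlast foci, we will report unrepaired breaks undetected by foci.

Interpretation. Falling counts will be called foci clearance until repair is physically shown. Evidence for reversals is thin and their mechanism untested, so we will assume no correction factor. A negative comet will not be taken as proof of complete repair.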